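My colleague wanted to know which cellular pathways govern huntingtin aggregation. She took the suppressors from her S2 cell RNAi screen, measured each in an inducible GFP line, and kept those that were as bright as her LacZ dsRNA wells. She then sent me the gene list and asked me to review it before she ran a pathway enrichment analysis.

I advised holding the analysis, because matching LacZ shows unchanged expression only if LacZ is neutral. Should it dim GFP through an off-target match, equally dim hits survive, and transcription genes could masquerade as an aggregation pathway. How often this happens is unknown. She should plate LacZ beside untreated cells and an unrelated control dsRNA, induce them alike, and compare per-cell intensity across independent runs. Agreement well within her tolerance clears the list. If only LacZ falls short, she should retest expression and aggregation against a validated control before looking for enrichment.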